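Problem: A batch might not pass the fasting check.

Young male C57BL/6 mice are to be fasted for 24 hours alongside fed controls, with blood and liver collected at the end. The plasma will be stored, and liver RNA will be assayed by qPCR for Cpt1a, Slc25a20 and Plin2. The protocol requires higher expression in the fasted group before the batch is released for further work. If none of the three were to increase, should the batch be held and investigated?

How a fasting marker behaves depends on the cells that supplied the RNA. These three PPARα targets can mislead in blood mononuclear cells from young male C57BL/6 mice, where a day's fast reduces Plin2 without clearly raising the other two. For those cells, a group-wide reduction in Srebf1, Insig1 and Scd1 serves as confirmation, with both panels checked first in your own paired fed and fasted samples because labs' findings disagree.

This assay uses liver. Fasting strongly activates PPARα in mouse liver, and induction of its targets is well established. The release rule is appropriate, and a missing increase needs explaining.

Action: Start with the food removal records, and check whether the mice were moved to clean cages without spilled chow. Look for weight loss, and measure ketones in the stored plasma. Confirm that the controls had been eating. Then examine sample labels, RNA quality, primer performance and reference gene stability.

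Hold the batch while you do this. Rerun the assay if the fault is technical, and repeat the fast if the animals had access to food.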